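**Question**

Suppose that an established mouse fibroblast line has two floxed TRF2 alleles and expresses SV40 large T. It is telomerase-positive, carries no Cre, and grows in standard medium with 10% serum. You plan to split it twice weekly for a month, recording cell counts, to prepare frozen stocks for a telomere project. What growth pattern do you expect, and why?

**Model answer**

Telomere erosion is the obvious worry, but these cells have telomerase.

Their growth does depend on inhibiting a protein that remains present, and leftover activity can matter when amplified. A repressed yeast gene for a potent enzyme can still hinder growth, probably through slight leakage. In large T fibroblasts, severe, sustained damage such as TRF2 deletion induces p53 targets, probably by overcoming the inhibition, and proliferation stops.

That requires a strong damage signal. Without Cre, the floxed alleles keep making TRF2 and the telomeres stay capped. Although the cells are not p53-null, routine culture is precisely where large T suffices for immortalization. Expect steady exponential growth between splits, and passage and freeze the cells normally, with no additional p53 testing.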